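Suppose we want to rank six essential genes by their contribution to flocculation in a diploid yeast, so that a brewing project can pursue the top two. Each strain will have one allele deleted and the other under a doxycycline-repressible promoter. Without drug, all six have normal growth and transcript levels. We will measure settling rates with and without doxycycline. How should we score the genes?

The usual score, untreated minus repressed (U − R), omits any defect already present without drug. Construction takes settling from the wild-type rate W to U, and repression takes it to R, so:

W − R = (W − U) + (U − R).

Normal growth and transcript don't guarantee that W − U is zero. One essential Candida albicans gene shows this; yours need checking. Measure each strain beside its wild-type parent and a native-promoter add-back, with and without drug. Rank on W − R wherever the baseline matches wild type or the add-back rescues it. Otherwise, check the strain and constructs first.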